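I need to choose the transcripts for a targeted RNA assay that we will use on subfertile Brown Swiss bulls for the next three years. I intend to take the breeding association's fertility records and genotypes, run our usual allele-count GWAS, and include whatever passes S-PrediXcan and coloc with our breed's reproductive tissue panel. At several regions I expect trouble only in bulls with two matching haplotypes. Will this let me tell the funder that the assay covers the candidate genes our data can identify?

Not as it stands. Trouble confined to bulls with two copies means recessive action, and my scan is weak there. For a fully recessive allele in Hardy-Weinberg proportions, it keeps about 2q/(1+q) of the chi-square signal, which is under a fifth at a frequency q of 0.1. A locus lost at that stage would be missing from the assay for three years.

For this breed and trait, recessive statistics reveal such loci and yield genes at them. Our models being built on dosage is no reason to leave those statistics out. Before ordering probes, I will try this:

1. I will add two scans, coding reference homozygote, heterozygote and alternate homozygote as 1/0/0 and 0/0/1, with minor allele and tested homozygote frequencies above 0.5%.
2. I will merge them by taking the smaller P value at each variant, negating 1/0/0 effects to point them to the alternate allele.
3. I will give S-PrediXcan the additive and merged files, using the same expression and splicing models per tissue (zscore_pval < 0.05, rho_avg > 0.1). Hits must pass Bonferroni correction and have a prediction-performance P value below 0.05 divided by the number of hits.
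4. I will run coloc.abf on both files within ±5 Mb of either scan's peaks at P < 5×10⁻⁸, requiring PP.H4 > 0.8 and PP.H3 < 0.5.
5. If genes emerge only from the recessive file, I will redo steps 1–3 on simulated null traits that preserve relatedness, and switch to empirical thresholds if I see inflation.

Some strong loci may still give no gene, and even a clean null won't distinguish a cause from its neighbour on a long haplotype. I will describe the assay as covering candidates from both codings, and order it once the extra colocalizing genes have been through the null check.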